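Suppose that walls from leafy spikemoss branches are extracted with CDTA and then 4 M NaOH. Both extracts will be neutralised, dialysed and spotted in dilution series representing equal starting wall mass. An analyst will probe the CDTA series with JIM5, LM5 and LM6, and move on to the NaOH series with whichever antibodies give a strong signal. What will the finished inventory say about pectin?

One might fear that strong alkali will damage the membrane, but the extracts are neutralised before spotting. The weakness is that one fraction decides whether another gets examined. Sequential fractions divide a sample between them, so little signal in the first can mean that the target is still waiting for the second. A rule that follows up only positives discards exactly those cases.

Here the CDTA series is the gate, and all three antibodies are likely to fall at it. The inventory will list homogalacturonan, galactan and arabinan as scarce or absent, while most of their extractable signal lies on unprobed spots.

Unlike most land plants examined, spikemosses yield these epitopes effectively only to NaOH. The reason is unknown. Nor does ester removal make JIM5 useless, for it continues to detect their homogalacturonan after 4 M NaOH. The analyst should reverse the priority, applying JIM5, LM5 and LM6 to the alkali series unconditionally, together with LM19 for unesterified homogalacturonan. Any remaining antibody can go on the CDTA series, with unsaturated spots compared to establish how each signal divides.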